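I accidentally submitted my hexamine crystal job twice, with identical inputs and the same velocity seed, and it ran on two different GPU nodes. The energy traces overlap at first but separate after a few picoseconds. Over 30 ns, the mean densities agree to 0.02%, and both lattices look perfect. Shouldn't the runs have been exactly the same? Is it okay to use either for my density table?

Yes, either run is fine for your table, and nothing has gone wrong. Identical inputs and seeds normally give diverging trajectories on GPUs, often even on the same node.

The seed fixes the starting velocities, but it doesn't fix the order in which parallel hardware adds up forces. Floating-point sums depend slightly on that order, and automatic performance tuning can introduce further small differences. Because molecular dynamics is chaotic, a change in the last digit grows until the traces visibly separate, typically within picoseconds. Both runs still sample the same ensemble, so it is the averages that should match. Your 0.02% is about 0.0003 g/cm³ for hexamine, far below the few percent by which force fields commonly miss experimental densities.

Since you have both, I would discard the same equilibration period from each and average them. Split the remainder into blocks of 2 to 5 ns and calculate the standard error from the block means, because neighboring frames are correlated and would give too small an error bar if treated as independent. If your other entries come from single runs, simply using the first is just as defensible. When comparing with an X-ray density, match the temperature, since many structures are measured cold and are noticeably denser for it.

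For future replicates, use different velocity seeds so that they are independent from the start. Exact reproducibility is mainly useful for debugging, and there is no need to rerun anything here.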